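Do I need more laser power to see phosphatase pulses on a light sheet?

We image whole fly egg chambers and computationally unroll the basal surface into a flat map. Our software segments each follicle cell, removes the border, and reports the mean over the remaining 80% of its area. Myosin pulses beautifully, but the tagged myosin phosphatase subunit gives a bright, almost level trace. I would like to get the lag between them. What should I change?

That 80% mask is the likely culprit. In follicle cells, phosphatase shifts toward the myosin patch while its basal total stays almost steady. Your mask includes both the patch and most of the area supplying it, and more light cannot undo that cancellation.

With even depletion, the surviving share of the amplitude is p(1 − f) / [f(1 − p)], where p and f are the fractions of the cell covered by patch and mask. For p = 0.2, your mask retains about 6%.

Reuse your maps. Align each cell on its centroid, average myosin over time, and fit a small square inside the half-maximum contour of the brightest medial patch, clear of junctions. Choose it from myosin alone and hold it fixed relative to the cell.

Extract both channels from the square and the full outline, correct bleaching, and normalize to each trace's mean. Local pulses with a level total suggest redistribution. Your lag is the peak position of corr[myosin(t), phosphatase(t + τ)] in the square, positive when phosphatase trails. No best size is established, so try several and keep the smallest with a stable lag.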